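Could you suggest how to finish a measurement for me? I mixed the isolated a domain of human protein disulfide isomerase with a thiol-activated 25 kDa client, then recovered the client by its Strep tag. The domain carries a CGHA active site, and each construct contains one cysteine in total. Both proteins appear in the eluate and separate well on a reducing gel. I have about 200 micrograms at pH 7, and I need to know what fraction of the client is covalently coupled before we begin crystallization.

You can use an ordinary N-ethylmaleimide (NEM) block followed by a nonreducing gel.

With isomerase complexes, I first look for a free cysteine beside the intermolecular bond. An intact active site has one, called the resolving cysteine. It can apparently stay hidden from NEM in the folded complex and then break the bond as SDS unfolds the protein, so that the gel misses most of the linkage. Your domain has alanine at that position, and each protein has only one cysteine. Once those two are joined, the complex has no thiol left to attack the bond.

1. Treat an aliquot with 20 mM fresh NEM for 10 minutes at room temperature. This caps free thiols on any uncoupled molecules.
2. Divide it equally. Add nonreducing SDS buffer to one half and SDS buffer giving 100 mM dithiothreitol to the other.
3. Heat both at 95°C for 5 minutes.
4. Load equal amounts, leaving an empty lane between them so that reductant does not spread into the nonreduced sample. Include a short dilution series to check that staining is linear.
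5. Subtract background and measure the client monomer in both lanes. The coupled fraction is 1 − (nonreduced monomer intensity ÷ reduced monomer intensity).
6. Confirm that the shifted band runs near the combined size of the two proteins and disappears on reduction. If you also see a client homodimer, subtract its share, since it too removes client from the monomer band.

Report the result as your estimate of the coupled fraction, with the spread between replicate aliquots. You need no further mutant or special quench. If plenty of client remains monomeric, treat it as uncoupled material, and improve the reaction or the purification before setting up drops.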